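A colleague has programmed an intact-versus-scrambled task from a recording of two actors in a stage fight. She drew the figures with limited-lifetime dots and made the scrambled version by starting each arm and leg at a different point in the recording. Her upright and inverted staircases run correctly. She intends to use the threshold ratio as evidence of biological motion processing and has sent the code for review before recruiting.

The offset assignment needs changing first. Each of her limbs still moves naturally, which probably leaves the scrambled actors looking human. She should expect a ratio near one even from observers who see biological motion perfectly well.

She should instead desynchronize the joints within limbs. With three limbs per figure, clip length S and strength k, she should draw three offsets within ±kS/2 and randomly permute that one set over each limb's three joints. Upright observers then need about half as much scrambling, and inversion removes that advantage.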